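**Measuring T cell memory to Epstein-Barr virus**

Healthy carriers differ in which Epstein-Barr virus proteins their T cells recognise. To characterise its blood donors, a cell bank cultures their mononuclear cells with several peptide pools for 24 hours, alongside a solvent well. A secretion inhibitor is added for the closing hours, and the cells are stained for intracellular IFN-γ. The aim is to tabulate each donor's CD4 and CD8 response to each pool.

Data of this kind can arise from two waves of activation. Conventional T cells first recognise peptide and release IFN-γ. That cytokine then drives bystander activation of mucosal-associated invariant T (MAIT), γδ and NK cells, which may be the majority of producers after a day. The solvent well lacks the first wave and so cannot control for the second. CD69 rises in both waves and cannot separate them.

A plain CD8 gate should be worst affected, because most MAIT cells carry CD8. If they form a fraction f of the gate, the apparent response is (1 − f) × conventional response + f × MAIT response. A small response can thus be inflated severalfold.

The simplest remedy is to stimulate for about eight hours. Longer cultures require the following sequence.

1. Select live, single CD3+ lymphocytes to eliminate NK cells.
2. Remove TCRγδ+ cells.
3. Remove MAIT cells, defined as Vα7.2+CD161-high or MR1/5-OP-RU tetramer-positive. Either antibody alone also marks some conventional cells.
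4. Optionally remove Vα24-Jα18+ invariant NKT cells.
5. Divide the remainder into CD4 and CD8 populations, and calculate the IFN-γ+ percentage of each.
6. Subtract the solvent value obtained through the same gates.

To validate the result, backgate the producers by lineage and compare each donor's values before and after exclusion. MAIT frequency should be similar in peptide and solvent wells, since a drop may mean that cells have lost markers and escaped removal. If uncertainty persists, block the IFN-γ receptor with anti-CD119 at 10 μg/ml before adding peptide, with an isotype control in parallel. Bystander signal should decline while the conventional response remains.

This behaviour is known from SARS-CoV-2 spike peptides. Its size and timing with Epstein-Barr antigens need checking, by comparing eight and 24 hours in several donors.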